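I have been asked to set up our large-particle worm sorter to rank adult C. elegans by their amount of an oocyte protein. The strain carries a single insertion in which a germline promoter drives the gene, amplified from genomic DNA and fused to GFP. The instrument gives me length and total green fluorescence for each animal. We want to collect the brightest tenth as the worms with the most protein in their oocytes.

The sorter adds up light from the whole animal, so I need to know which tissues contribute. The promoter cannot settle that. This clone retains native introns, and any GATA-factor sites in them might drive intestinal expression, even for a supposedly oocyte-specific protein. I could end up sorting partly on gut brightness.

I will list the retained native sequence and scan both intron strands for GATA sites. Short motifs often occur by chance, so hits only tell me where to look.

The deciding check comes before any sorting. I will image whole tagged and age-matched untagged adults identically, including a long exposure. Gut granules autofluoresce, so I will subtract the untagged intestinal mean and compare the remainder with the variation among controls. An excess specific to the GFP channel that recurs in independent insertions is probably real. Its likely strength is not established, so I must measure it.

If the gut contributes appreciably, an untagged sorter blank will not remove that contribution. I would rebuild from cDNA with synthetic introns and image that version too.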